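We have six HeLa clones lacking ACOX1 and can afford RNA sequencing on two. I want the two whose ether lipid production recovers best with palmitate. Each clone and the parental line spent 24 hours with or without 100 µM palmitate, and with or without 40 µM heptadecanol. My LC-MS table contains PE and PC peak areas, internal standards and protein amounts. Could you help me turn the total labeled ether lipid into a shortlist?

Split that total into PE and PC, and rank the clones on PE. When peroxisomal beta-oxidation is missing, palmitate can restore ether PE labeling almost completely while ether PC stays put. A total dilutes the recovery and could penalize a clone simply for carrying more PC. Palmitate also markedly lowers labeled ether PC in wild type, so your parental benchmark would sink.

For each sample, divide the PE(O-39:7) area by the PE(14:0/14:0) area, multiply by the amount of standard, and divide by mg protein. Subtract the matching value without heptadecanol to obtain synthesis in arbitrary units.

Shortlist the clones with the clearest rise over their own unsupplemented values, checking how close each comes to both untreated and palmitate-treated parental cells. Process PC(O-37:4) against PC(14:0/14:0) as a secondary column outside the ranking.

Before paying for sequencing, confirm that other labeled ether PE species support your choice. The evidence for this class difference covers only one dose and time in HeLa, so look at both classes in every clone.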